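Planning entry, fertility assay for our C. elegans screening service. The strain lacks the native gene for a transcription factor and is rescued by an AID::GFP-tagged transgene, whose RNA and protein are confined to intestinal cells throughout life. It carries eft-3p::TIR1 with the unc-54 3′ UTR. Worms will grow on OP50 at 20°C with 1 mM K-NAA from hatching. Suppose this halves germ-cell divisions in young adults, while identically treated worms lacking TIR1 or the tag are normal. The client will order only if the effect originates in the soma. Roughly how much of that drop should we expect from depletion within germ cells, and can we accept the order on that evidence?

Auxin-induced depletion needs three things in the same cell: the auxin, TIR1 and a protein carrying the AID tag. K-NAA can reach the germline, so it helps to consider the other two separately.

The assumption most easily taken on trust is that eft-3p::TIR1 with the unc-54 3′ UTR works only in the soma. Suppose it does not. The promoter is broadly active, and a little TIR1 in germ cells could matter over days of exposure, because each molecule can help destroy many targets. For a factor present in both tissues, that would be a real concern. Here, though, the native gene is absent, and the only remaining source makes RNA and protein confined to the intestine. Even abundant germline TIR1 would have nothing to remove.

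Could the factor travel to the germline, as yolk does, or act there briefly in a young larva? Either would require its RNA or protein to leave the intestine or be made elsewhere, and its confinement throughout life excludes both. The germ cells lack this factor before treatment as well as after it.

Next, consider whether the treatment harms germ cells by another route. Treated worms without TIR1 are normal, which argues against toxicity from K-NAA, effects through the bacterial food, or inadequate rescue. Treated worms without the tag are also normal, so activated TIR1 is not causing the drop by attacking other proteins. Losing the intestinal factor might reduce nutrient supply, alter a signal or slow development, but each of those begins in the soma, which is all the client requires.

Expect essentially none of the drop to come from depletion within germ cells, and accept the order. Given the stated expression pattern and controls, we can be highly confident that the effect originates in the intestine.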